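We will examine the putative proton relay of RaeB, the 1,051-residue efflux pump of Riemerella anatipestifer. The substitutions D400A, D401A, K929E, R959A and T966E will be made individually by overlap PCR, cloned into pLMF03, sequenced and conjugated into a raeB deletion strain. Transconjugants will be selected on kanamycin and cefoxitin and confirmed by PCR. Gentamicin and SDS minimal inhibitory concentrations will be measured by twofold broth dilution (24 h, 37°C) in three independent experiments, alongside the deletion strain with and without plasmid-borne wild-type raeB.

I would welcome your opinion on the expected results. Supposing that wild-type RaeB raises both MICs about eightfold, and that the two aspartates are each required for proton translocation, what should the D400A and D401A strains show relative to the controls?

Both D400A and D401A should behave like the uncomplemented deletion strain, with gentamicin and SDS MICs about eightfold, or three dilution steps, below those of the wild-type complement. An RND pump needs proton translocation to drive export, so removing either required aspartate should abolish efflux of both compounds. The other aspartate cannot compensate if each is essential.

One might wonder whether the mutant proteins will accumulate. Single alanine substitutions at these relay positions are generally tolerated structurally in this family, and the constructs are sequenced and share the wild-type vector. More to the point, an absent pump and an inactive pump give the same MIC, so poor expression could not change this prediction. It would bear only on the reverse argument, from lost resistance to a specific role in proton transfer.

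The expectation therefore stands. Wild-type raeB will restore resistance, while both aspartate mutants will remain at the deletion baseline, within the usual one-dilution variation, and an eightfold window is sufficient to distinguish them from the complemented strain.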